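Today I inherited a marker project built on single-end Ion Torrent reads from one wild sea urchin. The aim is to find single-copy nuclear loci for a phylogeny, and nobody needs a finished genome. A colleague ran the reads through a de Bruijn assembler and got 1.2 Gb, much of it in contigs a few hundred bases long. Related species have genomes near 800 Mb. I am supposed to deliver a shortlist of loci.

Reads map to their own allele when both alleles have been assembled, so redundant sequence looks shallow and oddly homozygous. A shattered assembly of a heterozygous urchin could be half again too long yet incomplete, and size filtering would only disguise that.

I'll get expected size, depth, and heterozygosity from raw k-mers, then map back, deduplicate, and measure depth and SNPs per base. If both run low, I'll reassemble at neighbouring settings, seeking a contiguous build that fits. Loci where both run high may be merged paralogs, so they stay off my shortlist.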